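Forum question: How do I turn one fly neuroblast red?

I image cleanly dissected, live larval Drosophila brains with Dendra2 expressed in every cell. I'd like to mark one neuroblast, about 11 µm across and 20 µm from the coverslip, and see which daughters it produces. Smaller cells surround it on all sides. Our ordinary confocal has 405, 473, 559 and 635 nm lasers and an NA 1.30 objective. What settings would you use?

Best answer: A quick 405 nm exposure would give you false daughters, because it reddens cells above and below the neuroblast too. Use primed conversion, which needs no added optics. At NA 1.30, scan a central 4–5 µm circle at 2 µs per pixel with 473 nm (2–4 µW at the sample) and 635 nm (1–2 mW) on simultaneously, for up to a minute. Conversion needs both colors and stays within roughly 4–8 µm axially. Those widths come from gels, so check side views of your brains.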